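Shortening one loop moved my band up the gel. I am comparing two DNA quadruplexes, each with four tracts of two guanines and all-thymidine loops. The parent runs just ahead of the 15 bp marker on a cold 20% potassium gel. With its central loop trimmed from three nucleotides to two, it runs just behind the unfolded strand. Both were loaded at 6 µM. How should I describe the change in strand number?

Claim no change until you have counted strands in solution. Trimming that loop may have turned a clockwise chair into an anticlockwise one. Both contain one strand, yet the second can lag behind unfolded DNA alongside multimers. Evidence for this slow fold is sparse and comes from unflanked, thymidine-looped DNA in 150 mM potassium, so test your own pair.

Give both samples roughly two weeks in the cold, then compare their imino NMR spectra. If the variant is still a two-tetrad monomer, it should show eight peaks, several past 12.0 ppm, all disappearing immediately in D2O. If it has associated, expect signals chiefly under 11.7 ppm, some lasting overnight.

You may see both sets, because NMR concentrations encourage association. Lower the potassium tenfold and, separately, the DNA tenfold, and the monomer set will gain ground. The dimer-to-monomer ratio is proportional to free monomer concentration, so dimers could be scarce at 6 µM.

Finish by melting and cooling near 6 µM, monitoring 295 nm at 0.2°C per minute. Hysteresis argues for association, while a retraced curve adds support for one strand.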